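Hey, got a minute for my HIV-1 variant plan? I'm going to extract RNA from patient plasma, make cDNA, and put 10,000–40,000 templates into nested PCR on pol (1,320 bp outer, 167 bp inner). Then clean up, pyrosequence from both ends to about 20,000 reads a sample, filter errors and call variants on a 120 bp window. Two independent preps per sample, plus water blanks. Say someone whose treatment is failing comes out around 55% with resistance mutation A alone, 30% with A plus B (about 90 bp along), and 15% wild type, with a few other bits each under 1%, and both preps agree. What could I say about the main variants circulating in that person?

The telling detail is that B alone is under 1%. Nested PCR can join different templates, but swapping between A+B and wild type would generate B alone and A alone about equally, so it can't explain your 55%. Nor is there an appreciable B-only parent from which to build 30% A+B. With sites just 90 bp apart, chimeras should barely move these figures.

Given ample templates and agreeing preps, you can report three main variants across this window: roughly 55% A alone, 30% with A and B on the same genome, and 15% wild type. That fits B arising on an A background, though one sample can't establish the order.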